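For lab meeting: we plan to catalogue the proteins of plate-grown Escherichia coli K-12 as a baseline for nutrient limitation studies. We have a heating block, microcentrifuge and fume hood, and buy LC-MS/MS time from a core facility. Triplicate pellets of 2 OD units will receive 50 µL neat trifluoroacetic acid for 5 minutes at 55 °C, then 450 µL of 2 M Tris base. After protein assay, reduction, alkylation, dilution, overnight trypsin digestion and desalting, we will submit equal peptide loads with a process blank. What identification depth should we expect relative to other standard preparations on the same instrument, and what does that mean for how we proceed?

Your depth could fall short if extraction were poor, the acid damaged the proteins, or the neutralised mixture inhibited trypsin.

Two OD units of E. coli should contain a few hundred micrograms of protein in a pellet of a few microlitres. The acid is therefore in roughly tenfold or greater volume excess, and neat TFA readily dissolves Gram-negative cells, including their membrane proteins. Since an injection needs a microgram or less, even substantial losses leave plenty. Acid can cleave susceptible bonds such as Asp-Pro, but extensive hydrolysis needs much longer or hotter treatment than five minutes at 55 °C with little water.

The neutralisation also works out. Your 50 µL of TFA is about 0.65 mmol, against 0.90 mmol of Tris. That leaves 0.25 mmol of free base and, with a pKa near 8.1, a pH around 7.7, suitable for reduction, alkylation and digestion. The resulting 1.3 M salt would hinder trypsin, but your dilution step, at the usual five- to tenfold, brings it to a tolerable 0.13 to 0.26 M. Protein remains at roughly 0.05 to 0.1 mg/mL, enough for overnight digestion, and desalting removes the salt before electrospray. There is no detergent to remove or precipitation step in which to lose proteins.

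Depth should thus be set mainly by the instrument, gradient and acquisition mode, and by how many of the roughly 4,300 genes your cells express. Something like 1,500 to 2,500 proteins is a reasonable guess without knowing the core's setup.

You should expect depth comparable to good detergent- or urea-based preparations on that instrument, with little risk that this chemistry costs you appreciable coverage. Proceed with the triplicates and blank as planned, handling the TFA in the hood.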